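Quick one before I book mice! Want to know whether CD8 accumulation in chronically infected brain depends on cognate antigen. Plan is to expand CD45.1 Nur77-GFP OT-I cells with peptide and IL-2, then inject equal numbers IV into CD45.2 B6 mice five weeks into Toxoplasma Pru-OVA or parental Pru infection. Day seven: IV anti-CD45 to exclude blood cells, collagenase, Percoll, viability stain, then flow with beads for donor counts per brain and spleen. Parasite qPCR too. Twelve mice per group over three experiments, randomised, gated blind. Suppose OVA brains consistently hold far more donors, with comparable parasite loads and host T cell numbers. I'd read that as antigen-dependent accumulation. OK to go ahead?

The donor count on day seven reflects survival in the circulation, entry into brain, division, retention and recovery during processing, so the question is whether anything other than antigen could separate your groups along that route.

A more inflamed OVA brain could recruit activated cells regardless of specificity. Comparable parasite loads and host T cell numbers make that an unlikely explanation for a large donor difference, although they don't guarantee identical chemokine levels. Cells lodged in vessels are handled by the intravenous label. Any peptide carried over from culture goes into both groups, and rejection provoked by GFP or the congenic marker should also affect both.

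Collagenase and Percoll will leave many T cells behind, and beads can't correct for losses before they are added. However, you would need much better donor recovery from OVA brains to create this result artificially. Cells engaging antigen are, if anything, likely to be harder to release and more prone to dying during isolation, which would shrink the difference. Counting by CD45.1 also means that donors stay visible when their GFP fades, and that endogenous OVA-specific cells are excluded.

The most substantial alternative is that donors meet OVA in the spleen or cervical nodes, survive or expand better there, and reach the brain in greater numbers. Your spleen counts will help you judge this, though they can't exclude it. Nur77-GFP won't settle the location either, since recent arrivals can carry GFP induced elsewhere. But this route is still antigen dependent, so it would only undermine a claim about recognition or retention within the brain, which you aren't making.

Go ahead as planned. I'm fairly confident that the result you describe would support antigen-dependent accumulation, with little risk of a processing artefact, while leaving open where antigen acts and whether it drives entry, division or persistence.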